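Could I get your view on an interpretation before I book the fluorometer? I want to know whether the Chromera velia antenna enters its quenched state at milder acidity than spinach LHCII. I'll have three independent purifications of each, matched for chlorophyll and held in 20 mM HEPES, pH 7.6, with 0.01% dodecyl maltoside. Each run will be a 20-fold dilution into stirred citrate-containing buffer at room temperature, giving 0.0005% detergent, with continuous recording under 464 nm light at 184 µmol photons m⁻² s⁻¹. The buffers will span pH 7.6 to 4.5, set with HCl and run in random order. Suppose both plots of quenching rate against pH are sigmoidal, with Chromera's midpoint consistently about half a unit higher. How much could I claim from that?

If the conclusion proved wrong despite reproducible curves, the likeliest hidden step would be equating lost fluorescence with quenching. Acid can unfold an antenna or convert chlorophyll to pheophytin, and a more fragile Chromera complex would reproduce that behaviour in every purification.

To create the shift, however, damage would have to dominate around the midpoints. Dilution below the critical micelle concentration is a standard way to induce rapid, largely reversible antenna quenching. Protein-bound chlorophyll is fairly protected over seconds to minutes, and this illumination is moderate. Damage is most plausible near pH 4.5 and is unlikely to explain a consistent displacement of the whole sigmoid. Restoring detergent and neutral pH after representative runs would check this cheaply, because quenched complexes should recover most of their fluorescence.

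The preparations could also differ in bound zeaxanthin or tendency to aggregate, which chlorophyll matching cannot reveal. Either can move a midpoint appreciably. These would be explanations for the difference between the isolated antennas, however, and would only undermine a claim that the protein sequence itself is responsible.

The result would support saying that, as isolated and under matched low-detergent conditions, the Chromera antenna enters its quenched state at about half a pH unit higher than spinach LHCII, or roughly one-third the proton concentration. The midpoints should be reported as apparent values for quenching rate. They would not identify a residue's pKa or establish the threshold in living cells, but the comparison is sound and worth the booking.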